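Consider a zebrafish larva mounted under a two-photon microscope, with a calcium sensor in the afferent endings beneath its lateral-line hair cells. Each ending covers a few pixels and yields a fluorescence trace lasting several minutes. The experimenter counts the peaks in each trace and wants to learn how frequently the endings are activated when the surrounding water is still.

An ending supplying N baseline photons per frame has shot noise √N. A fractional change a adds aN photons, giving a signal-to-noise ratio of a√N. Detection at k noise units therefore requires a > k/√N. Thus ninefold weaker expression triples the smallest detectable event, potentially outweighing a sensor upgrade.

Accordingly, measure baselines in a bright, stable transgenic line. This mechanism probably explains why neonatal viral jGCaMP8f can reveal roughly tenfold fewer events than transgenic GCaMP6 in mouse cochlear terminals. That factor is unestablished in fish, so benchmark injected constructs against your line.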